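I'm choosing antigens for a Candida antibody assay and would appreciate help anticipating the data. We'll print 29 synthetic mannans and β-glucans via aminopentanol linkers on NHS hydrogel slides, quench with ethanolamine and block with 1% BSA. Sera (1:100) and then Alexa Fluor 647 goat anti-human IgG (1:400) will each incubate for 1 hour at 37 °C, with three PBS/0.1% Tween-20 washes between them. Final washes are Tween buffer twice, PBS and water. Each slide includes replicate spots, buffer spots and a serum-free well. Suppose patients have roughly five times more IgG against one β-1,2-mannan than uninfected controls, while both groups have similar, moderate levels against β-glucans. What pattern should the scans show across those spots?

An IgG molecule in diluted serum spends its first hour encountering hydrogel, BSA and tethered sugars. It could stick nonspecifically, as could the detection antibody later. However, ethanolamine has consumed the reactive esters, the hydrogel resists protein adsorption, and Tween removes weakly held material. Buffer spots reveal surface background, while the serum-free well reveals direct binding of the goat antibody to glycans. To mimic the proposed result, sticking would have to favour both one mannan and the patient sera, which is unlikely.

An antibody that finds its glycan can often hold on with both arms because the printed ligands are densely packed. It must then survive washing, another hour at 37 °C and a water rinse. Some weak binders will leave, but bivalent binding and rebinding favour retention, and a brief rinse offers little time for loss. Erasing a fivefold difference would require much poorer retention of patient antibodies, which nothing here suggests. After drying, only the fluorophore needs to remain functional.

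A late-arriving antibody might instead find its spot already occupied. Such saturation, or saturation of the scanner, would compress the ratio. At 1:100 this may affect the strongest sera, but it would hide the difference only if controls were also near the ceiling. A further dilution of a bright serum would show this.

The scans should therefore show clearly brighter replicate spots for that β-1,2-mannan in patients, approaching fivefold after background subtraction within the linear range. The β-glucan spots should be moderately bright in both groups, with buffer spots and the serum-free well near background. Controls will probably show some mannan signal because Candida is a common commensal, and related mannans may rise in patients if they share the epitope. That β-1,2-mannan is the discriminating antigen to take forward.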